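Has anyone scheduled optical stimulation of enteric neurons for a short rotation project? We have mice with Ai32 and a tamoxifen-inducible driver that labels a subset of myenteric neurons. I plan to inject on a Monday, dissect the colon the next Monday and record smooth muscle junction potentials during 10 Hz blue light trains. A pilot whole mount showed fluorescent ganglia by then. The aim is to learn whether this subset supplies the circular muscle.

Inject now and book the rig for at least three weeks later. After only a week, neurons can glow yet have too little channelrhodopsin to spike, so a quiet muscle would tell you nothing about its innervation.

That timing is borrowed from a single spinal cord line, so check it in gut. At several intervals after dosing, measure the peak current that 500 ms of light evokes in labelled neurons held at −70 mV. Choose an interval at which brief pulses also fire them from rest, and keep it the same for all animals.

Your train needs checking too. Measure how often and how punctually the neurons spike at 0.1, 2 and 10 Hz, with the tissue and lamp arranged as for the muscle recordings. A long wait does not guarantee that they will keep up.

Start with ten 5 ms pulses spaced ten seconds apart. If the muscle needs summation, increase the rate only as far as the neurons follow. An absent junction potential becomes informative once you know they fired.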